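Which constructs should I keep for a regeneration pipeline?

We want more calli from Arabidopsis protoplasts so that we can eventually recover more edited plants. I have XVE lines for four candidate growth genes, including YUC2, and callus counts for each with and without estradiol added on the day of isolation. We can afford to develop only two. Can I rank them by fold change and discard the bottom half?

That ranking could discard your best gene. XVE lines can express their transgene without estradiol, and a trace of a dose-sensitive product may be enough. A line already at its optimum gains nothing from induction and may get worse, so it ranks last even while outproducing the others. Rank by advantage over wild type under the same treatment, counting zero inducer as a candidate condition.

Start by watching your cultures to see when they first divide. Use two induction times, plating and just before division, typically days 0 and 4. The later one can give more callus, so your current schedule may also be underselling a gene.

Next, prepare wild-type protoplasts alongside the lines, with equal plating density and your normal hormones. Each genotype needs nine wells: one untreated, plus vehicle, 0.1, 1 and 5 µM estradiol at both times. Keep DMSO at 0.1% in treated wells. If cells are scarce, drop 5 µM first.

On day 14, divide calli by protoplasts plated. Do three independent isolations, average any subsamples within wells, and treat isolation as a block. Compare each line with wild type under each treatment, correcting for multiple tests. Shortlist on those gains, then use comparisons within each line to choose its dose and day.

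Before committing, run RT-qPCR on wild-type, uninduced and induced cultures and plot efficiency against expression. Raised transcript and better callus formation without estradiol point to useful leakage. Check a second independent line, because insertion site and protoplast quality can mislead you. For YUC2, also see whether a little IAA mimics the gain and whether yucasin reduces callus formation.

These settings come from narrow evidence, and leakage differs among lines, so expect to adjust them. Your fold change remains a fair test for any line whose uninduced expression and callus yield both match wild type.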